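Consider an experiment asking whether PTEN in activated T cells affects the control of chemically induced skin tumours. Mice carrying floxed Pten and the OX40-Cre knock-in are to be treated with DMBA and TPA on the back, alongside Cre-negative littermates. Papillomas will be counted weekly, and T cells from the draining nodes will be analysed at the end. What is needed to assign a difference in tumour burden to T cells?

Most people would confirm deletion in T cells and then compare tumour counts. However, this driver also recombines a Rosa26 reporter in healthy adult epidermis and hair follicles, even when inherited from the mother. The keratinocytes that form the papillomas may therefore lack Pten themselves.

Before applying carcinogen, sort keratinocytes, T cells and B cells from healthy Cre-positive mice and Cre-negative littermates. Measure deleted and intact Pten alleles by quantitative PCR. Deletion in B cells or Cre-negative animals suggests a germline event. Deletion confined to keratinocytes and T cells means that the planned comparison cannot separate their contributions. An ear biopsy contains epidermis, so its deleted band alone is no reason to discard a mouse.

If keratinocytes are recombined, first try transplanting mutant marrow into irradiated Cre-negative hosts. Include control marrow, and also give wild-type marrow to mutants. A tumour phenotype that follows the donor implicates marrow-derived cells, though not necessarily T cells. Proceed with intact mice if Pten remains unrecombined in the non-T cells of skin and node.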